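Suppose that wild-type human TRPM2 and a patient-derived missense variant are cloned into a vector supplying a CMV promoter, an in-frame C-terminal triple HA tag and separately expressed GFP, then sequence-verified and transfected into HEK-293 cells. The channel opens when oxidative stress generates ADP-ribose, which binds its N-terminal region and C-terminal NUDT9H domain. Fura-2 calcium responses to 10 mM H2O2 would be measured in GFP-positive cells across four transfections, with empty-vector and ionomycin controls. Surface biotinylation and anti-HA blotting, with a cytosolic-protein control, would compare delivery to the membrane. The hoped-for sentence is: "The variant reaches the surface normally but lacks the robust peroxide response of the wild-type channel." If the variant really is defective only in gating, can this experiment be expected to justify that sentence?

The sentence needs two things, comparable surface delivery and a robust wild-type response for the variant to lack. Biotinylation should handle the first, with the cytosolic control exposing any labelling of leaky cells. For the second, 10 mM peroxide is harsh and could raise calcium independently of TRPM2, but the empty vector measures that. Ionomycin shows that the cells can report calcium, and four transfections should reveal a large difference.

So will the wild type respond? Ordinarily I'd expect it to in HEK-293 cells, but let's look at the protein we're actually making. The GFP is separate, so it isn't in the way. The triple HA tag, though, adds roughly thirty residues directly to the end of NUDT9H. In human TRPM2, that domain has to bind ADP-ribose, change shape and transmit the movement through contacts with the rest of the tetramer. We're attaching the tag to part of the gating machinery, where it could impair opening while leaving folding and trafficking intact.

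Does anything in the plan rule that out? Sequencing confirms only that we built what we intended. Surface HA shows delivery, and ionomycin bypasses the channel. The N-terminal binding site isn't a dependable backup either, because the human channel needs NUDT9H as well. And plenty of peroxide won't necessarily help if binding no longer couples to opening.

I can't say that this tag will disable the channel, but follow through what happens if it does. Both proteins reach the surface, both calcium traces resemble the empty vector, and a real gating defect becomes invisible. You would notice that the wild type had failed, but you couldn't write your sentence, and repeating the transfections wouldn't rescue it. Moving the tag to the N terminus might work, although that would be another modified channel to validate.

I therefore wouldn't count on the experiment as designed. I'd restore the stop codon before the tag in both constructs, keep the separate GFP, and probe the biotinylated fraction with a TRPM2 antibody whose epitope avoids the variant residue. That way, delivery and function are measured on the same untagged protein. Confirm that the untagged wild type responds clearly above empty vector, then run the full comparison.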